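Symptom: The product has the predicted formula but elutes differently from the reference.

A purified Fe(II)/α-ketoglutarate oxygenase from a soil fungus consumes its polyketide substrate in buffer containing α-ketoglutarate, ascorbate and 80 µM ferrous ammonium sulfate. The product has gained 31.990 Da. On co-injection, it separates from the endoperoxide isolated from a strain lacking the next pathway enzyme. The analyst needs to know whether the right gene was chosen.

Before rejecting the gene, repeat the reaction with the iron salt left out. Surplus Fe(II), kept reduced by ascorbate, can open the O–O bond and produce an isomer that accurate mass cannot distinguish. Use protein purified without chelators, whose bound metal may suffice, and run the supplemented recipe in parallel. If the reference peak appears only without the supplement, use that condition for isolation. Quenching with EDTA cannot restore rearranged product. This diagnosis has limited direct support, so verify it by incubating the reference with Fe(II) and ascorbate alone.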